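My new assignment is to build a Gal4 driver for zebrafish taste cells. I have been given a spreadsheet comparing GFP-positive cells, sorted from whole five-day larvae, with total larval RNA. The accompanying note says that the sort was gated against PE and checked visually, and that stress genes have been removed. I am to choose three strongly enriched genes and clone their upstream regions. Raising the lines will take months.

If I clone the top three blindly, I might build a pancreas driver. Glowing digestive cells can survive both sorting checks, and their enzyme transcripts are so abundant and exclusive that slight carryover can beat real markers against total larval RNA.

I'll identify each leader's home tissue and shelve any digestive cluster, plus genes covarying with it. Known taste-specific genes will show me how far down to look, possibly past row one hundred. I'll clone only after in situ hybridization in whole larvae places a candidate in taste buds.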